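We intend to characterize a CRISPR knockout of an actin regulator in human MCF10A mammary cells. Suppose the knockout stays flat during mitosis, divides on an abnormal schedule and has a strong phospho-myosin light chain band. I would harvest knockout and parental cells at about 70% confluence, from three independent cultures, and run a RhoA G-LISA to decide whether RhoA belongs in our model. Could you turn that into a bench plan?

A G-LISA reading comes from the GTP-bound RhoA of every cell in the dish, pooled across whatever cell cycle phases are present at lysis. A normal reading from that mixture cannot exclude RhoA. Cultured Rac1-null mouse kidney collecting duct cells also round poorly and have high phospho-myosin, and their RhoA activity looks normal in growing cultures and at G1/S, yet is above that of controls after G2 arrest with RO-3306. Whether your mammary knockout does likewise is an open question, but its phenotype makes synchronization the place to start.

1. In each replicate, plate both lines for asynchronous, G1/S and G2 harvests, with matched wells for cell cycle measurements.
2. Let the asynchronous pair grow untreated.
3. Hold the G1/S pair in 2 mM thymidine for 18 hours, release for 9 hours, and block for another 18.
4. Treat the G2 pair with 2 µM RO-3306, a Cdk1 inhibitor, for 20 hours. Nocodazole will not do, because it stops cells in mitosis.
5. Lyse the G2 pair at the end of treatment or immediately on washout. Lines that enter mitosis at different speeds drift into different phases if you wait.
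6. Confirm that these conditions arrest your MCF10A lines. In the matched G2 wells, require equal enrichment by DNA content and cyclin B1, with no excess of phospho-histone H3 in the knockout. If they fail, adjust the block and repeat.
7. Assay equal amounts of protein, and compare knockout with parental separately for each condition.

An increase confined to the G2 pair would describe drug-arrested cells. To extend it to normal cycling, you would need drug-free evidence, such as imaging a RhoA biosensor with a cell cycle marker.

Set up all three conditions from the first replicate, and keep RhoA in your model until you have a valid G2 comparison.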